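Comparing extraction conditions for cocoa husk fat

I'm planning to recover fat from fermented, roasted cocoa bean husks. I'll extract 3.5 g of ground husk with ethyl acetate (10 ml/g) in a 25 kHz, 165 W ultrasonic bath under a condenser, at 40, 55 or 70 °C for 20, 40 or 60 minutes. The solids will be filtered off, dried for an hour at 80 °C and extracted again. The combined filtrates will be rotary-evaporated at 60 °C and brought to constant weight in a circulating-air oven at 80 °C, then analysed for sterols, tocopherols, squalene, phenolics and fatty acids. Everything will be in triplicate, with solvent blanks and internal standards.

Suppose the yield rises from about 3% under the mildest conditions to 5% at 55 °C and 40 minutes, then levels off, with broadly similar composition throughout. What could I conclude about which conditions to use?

Your fat spends up to two hours in warm, sonicated solvent, so oxidation is worth considering. However, cocoa fat is mostly saturated and monounsaturated, carries antioxidants, and has already been through hotter conditions in roasting. Substantial damage at 55 °C is unlikely. If sonication were causing it, tocopherols, squalene and linoleic acid should decline towards 70 °C and 60 minutes, and your similar compositions argue against that. Oxygen uptake also could not plausibly explain a two-thirds gain in mass.

The harsher exposure comes at 80 °C in air, first on the drying solids and then as a film in the oven. Every sample experiences this, so a shared loss would be hidden. Some tocopherols and phenolics may go, but hours at that temperature are unlikely to strip this fairly stable fat or change the yield ranking. Drying one portion under nitrogen would check the absolute levels.

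You can reasonably choose 55 °C and 40 minutes per extraction, as the mildest tested conditions that reach the yield plateau without an evident cost in composition. More heat or time buys little. Report the 5% as crude ethyl acetate extract, since it will include some non-fat material.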